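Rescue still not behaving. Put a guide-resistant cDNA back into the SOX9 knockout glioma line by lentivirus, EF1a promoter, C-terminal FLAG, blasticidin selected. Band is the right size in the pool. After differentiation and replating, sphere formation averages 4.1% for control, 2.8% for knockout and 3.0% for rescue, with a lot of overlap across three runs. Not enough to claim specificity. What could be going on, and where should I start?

My first suspicion is that the assay can't yet resolve a rescue. Your whole window is 1.3 percentage points, so three overlapping runs could easily hide partial recovery. Still, start by staining for SOX9 in all three lines before and after differentiation, because that quickly tests the likeliest biological problem, which is expression.

A correct band can come from a minority of cells. If staining is patchy or fades in serum, rederive the pool and use it early. If it's much brighter than control, or persists when endogenous SOX9 falls, use a weaker promoter or titrated doxycycline induction, since SOX9 is dose sensitive. If expression looks right, try untagged cDNA, as the FLAG sits beside the C-terminal transactivation domain. Checking two or three transcripts that drop in your knockout will show whether the protein works.

Then repeat with empty vector in both control and knockout, using limiting dilution from about 1 to 200 viable cells per well, with 24 wells per dose. Score blind, compare within runs, and set the run number from your current variance.

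If your line is H3K27M and you differentiate only briefly, pilot four to five weeks in serum in T25s, keeping floating cells, and count the spheres that re-emerge. In some lines controls regrow after the die-off while knockouts don't, which could widen your window. Stain and replate spheres and adherent cells separately, since adherent controls can resemble knockouts.

If SOX9 targets recover but spheres don't, suspect a clonal or off-target effect, or an irreversible change after SOX9 loss. Test fresh pools with two independent guides, and introduce the resistant cDNA before knocking out to see whether it prevents the defect.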